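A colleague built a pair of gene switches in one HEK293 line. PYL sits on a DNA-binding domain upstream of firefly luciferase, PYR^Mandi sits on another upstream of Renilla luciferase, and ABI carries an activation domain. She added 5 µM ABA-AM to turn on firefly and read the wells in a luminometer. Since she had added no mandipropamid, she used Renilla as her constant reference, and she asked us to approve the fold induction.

Renilla may have been induced too, which would understate the firefly response. Despite its engineering, PYR^Mandi recruits some ABI at 5 µM ABA-AM, and having PYL nearby does not prevent this. The effect runs one way, as mandipropamid leaves PYL detectably unchanged. Repeat with vehicle and each ligand alone, normalizing both reporters to an independent measure such as total protein. Then dilute ABA-AM, trying 200 nM, where unwanted binding should be under a tenth. That guide comes from limited binding data, and transcription can amplify weak recruitment, so confirm that firefly rises while Renilla stays near baseline.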